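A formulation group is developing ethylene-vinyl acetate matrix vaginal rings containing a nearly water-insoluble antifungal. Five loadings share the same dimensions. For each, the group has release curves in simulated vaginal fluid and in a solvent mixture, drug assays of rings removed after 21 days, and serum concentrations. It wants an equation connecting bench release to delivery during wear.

Drug must first diffuse out of the polymer and then be removed from the surrounding fluid. A sink medium makes the second step irrelevant, so release rises with loading.

The vagina, however, holds only about 0.5–0.75 mL. If its fluid has drug concentration C and clearance K, removal proceeds at KC. Because C cannot ordinarily exceed the solubility S, sustained delivery cannot exceed KS. Loading appears nowhere in that limit. Once the matrix can supply more than KS, both sink scaling and square-root scaling overpredict.

This implies a signature: aqueous curves overlap, while worn rings release far less than in sink tests and retain most of their drug. Closed vessels can saturate on their own, so confirmation requires similar released masses at two worn loadings.

To model it, first describe what each matrix can supply under sink conditions:

P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)).

Samples within eight hours identify the burst P0. A is the fast pool, and mass balance gives B = loading − P0 − A.

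Represent the body's resistance empirically by dividing both rates by (1 + γ), leaving the amounts unchanged. Release during wear becomes P(t/(1 + γ)). Let M be loading minus mean residual drug, and let the sink curve reach M at t* days. Then 21/(1 + γ) = t*, so γ = 21/t* − 1.

On a plateau, M stays fixed while richer rings reach it sooner in the sink. Therefore every loading needs its own γ. Fit γ against loading, perhaps quadratically, and only interpolate.

Feed the slowed rate into a population pharmacokinetic model with separate burst and sustained absorption rates and log-normal variability on γ. Fit serum levels and individual released masses jointly.

Saturation is an inference from limited evidence, so test the model for this polymer. Withhold an intermediate loading, refit, and aim to predict area under the curve and peak within 10%. Peaks are less dependable.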